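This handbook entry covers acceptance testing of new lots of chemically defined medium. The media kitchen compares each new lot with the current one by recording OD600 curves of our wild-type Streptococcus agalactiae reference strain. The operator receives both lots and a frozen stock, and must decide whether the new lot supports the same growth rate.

1. Grow three separate starters in Todd Hewitt, never overnight in either lot. Defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights, altering your reference.
2. Refresh in Todd Hewitt, wash twice in sugar-free defined medium, and inoculate both lots at OD600 0.05. Transferring late limits selection.
3. Fit rates after one or two doublings, once cells have adjusted.
4. Sequence fabT from whole inocula and endpoints, looking for mixed peaks. Selection can occur during testing, and evidence across strains and recipes is thin.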